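How do you know that something missing was never there? Stain older cultured Toxoplasma cysts with mild detergent in every buffer, and a membrane protein can vanish from their rim. It seems to have moved inward with age, but your detergent has extracted it.

Or spin stress granules out of mildly heated yeast. The usual markers come down, yet a protein that clustered visibly in the cells stays behind, probably having let go during lysis. Each procedure leaves a recognisable structure, minus a weakly held part.

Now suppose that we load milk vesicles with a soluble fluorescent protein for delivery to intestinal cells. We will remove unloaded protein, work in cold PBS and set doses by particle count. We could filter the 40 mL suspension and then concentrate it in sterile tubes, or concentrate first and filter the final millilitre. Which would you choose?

Notice that we are forcing a container with unattached contents through pores. Handling can empty a container without destroying it. Our counted vesicles are like the cysts and granule markers, still there to reassure us, while the cargo could go the way of the missing proteins. We would then underestimate what milk vesicles can deliver.

Those examples cannot tell us which order is gentler. For that we borrow a fact about baculovirus: filtering the concentrate can cripple delivery of enclosed protein, probably by tearing the envelope, although titre barely moves. Filtering before concentration gives stocks that deliver well.

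So choose the first route, stay aseptic and test for contamination. Because milk vesicles may behave differently, also filter a little of your concentrate, match non-saturating particle doses, and compare the fluorescence that actually reaches cells.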